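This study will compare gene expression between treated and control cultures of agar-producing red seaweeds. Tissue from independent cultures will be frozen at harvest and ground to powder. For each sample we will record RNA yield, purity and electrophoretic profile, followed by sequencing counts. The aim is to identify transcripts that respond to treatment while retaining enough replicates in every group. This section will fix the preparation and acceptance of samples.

**Primary method.** RNA will be prepared by phenol-free guanidine lysis and silica binding, using the standard RNeasy Plant Mini kit, and then treated with DNase.

**Rationale.** Although CTAB with lithium chloride is customary for polysaccharide-rich tissue, it yields severalfold less RNA, of lower integrity, in *Gelidium vagum* and *Gracilariopsis longissima*. Such losses could cost us replicates. The mechanism is unresolved, so the benefit is provisional for other agar producers, sites and seasons.

**Verification.** For unfamiliar material, one frozen powder will supply three equal portions for each method. Acceptance after DNase requires over 1 µg of clean RNA with a 28S/18S ratio of 1.0 or higher. The outcome will guide selection and will not be interpreted as evidence of a mechanism.

**Decision rule.** A sole passing method will be adopted. If both pass, consistently better integrity will decide, followed by convenience. If both fail, we will try the specialist PowerPlant kit or a different CTAB recipe. The selected method will then be applied to all treated and control samples of that species.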